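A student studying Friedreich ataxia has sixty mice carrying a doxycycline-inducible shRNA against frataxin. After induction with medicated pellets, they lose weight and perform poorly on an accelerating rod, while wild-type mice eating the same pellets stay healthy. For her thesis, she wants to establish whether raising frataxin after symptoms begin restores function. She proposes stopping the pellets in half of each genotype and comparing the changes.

**1. If only the knockdown mice improve, has she shown that frataxin is responsible?**

She has not. Stopping doxycycline ends both shRNA induction and the drug's inhibition of mitochondrial translation. A dose harmless to wild-type or non-targeting controls may burden frataxin-deficient mice. Drug relief and protein rescue therefore predict the same genotype × withdrawal interaction. Frataxin may also remain low in some tissues for months.

**2. Which experiment should she run?**

She should supply frataxin while drug exposure stays fixed.

- First, she recodes the cDNA so the shRNA cannot recognize it, and packages it in an AAV that reaches the affected cells.
- Next, she pilots several doses, seeking near-normal expression and checking the heart. An intravenous dose sufficient for the brain can push cardiac frataxin more than tenfold above normal and be lethal.
- She randomizes symptomatic mice, balanced for performance, to frataxin vector or empty vector. Both groups stay on the same pellets. This is the decisive comparison.
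- She adds a withdrawal group, medicated mice without knockdown and uninduced transgenics, and injects some healthy mice to reveal vector toxicity.
- She tracks weight and rotarod performance for about twelve weeks. At baseline, early in recovery and at the end, she measures frataxin in nervous tissue, heart and muscle, along with a downstream marker and neuron counts.

**3. What can she conclude from the outcomes?**

Benefit from the vector despite continued doxycycline supports rescue by frataxin. Benefit only after withdrawal, particularly before protein rises, points toward a drug contribution, although small protein gains might suffice. If the vector fails, she must examine delivery, overexpression toxicity and earlier neuron loss before interpreting that failure.

Support for selective drug harm is limited, and laboratories have had mixed results. She can test it by giving doxycycline to mice made frataxin-deficient by another method. Her original proposal remains adequate for asking simply whether the induced syndrome is reversible.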